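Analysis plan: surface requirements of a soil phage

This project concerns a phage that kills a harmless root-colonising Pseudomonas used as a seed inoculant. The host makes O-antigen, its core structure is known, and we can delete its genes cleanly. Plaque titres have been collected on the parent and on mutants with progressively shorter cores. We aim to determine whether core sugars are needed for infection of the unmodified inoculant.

The primary comparison will be between the parent and an additional mutant lacking a core side branch but retaining O-antigen. Truncations remove O-antigen and may uncover a protein receptor, so their sensitivity cannot exclude a core requirement. This bypass is known from one Salmonella phage, and its relevance here must be tested.

Typhimurium's branch gene is waaB, but we will choose ours from this host's core structure. The mutant must show a parental ladder on silver staining. If none qualifies, we will report the question as unresolved.

Plating efficiency will be mutant titre over reference titre. The parent will serve as reference for smooth strains, and an O-antigen-deficient strain with a complete core for truncations. If that control resists, truncations will be considered uninformative.

Regardless of plaquing, all strains will be assayed for adsorption, defined as 1 − (supernatant titre / cell-free titre), initially after 20 minutes at 0.01 phage per cell.

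Branch-mutant resistance reversed by complementation will establish dependence. Sensitivity will show only that the deleted branch is unnecessary.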